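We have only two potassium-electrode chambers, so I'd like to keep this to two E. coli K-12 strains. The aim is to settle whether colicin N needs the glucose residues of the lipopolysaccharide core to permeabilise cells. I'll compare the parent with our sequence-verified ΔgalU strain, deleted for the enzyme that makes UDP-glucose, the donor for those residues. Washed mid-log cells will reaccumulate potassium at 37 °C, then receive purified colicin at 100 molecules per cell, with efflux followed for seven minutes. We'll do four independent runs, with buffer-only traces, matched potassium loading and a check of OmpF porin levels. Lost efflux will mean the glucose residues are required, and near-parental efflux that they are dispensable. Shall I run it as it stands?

I need a difference in efflux to be traceable to the core glucoses, so I'll start with whether both strains can report permeabilisation equally. Matched loading gives them similar potassium to lose, buffer traces reveal spontaneous leakage, and the OmpF check covers a shortage of the porin. At 100 molecules per cell, I expect weaker binding to show as slower efflux, although seven minutes only supports a conclusion about rapid permeabilisation.

Next, what does deleting galU actually change? It cuts the supply of UDP-glucose, which also feeds periplasmic glucans, trehalose, UDP-galactose and colanic acid. Trehalose and capsule should be minor in unstressed cells at 37 °C, but I can't dismiss the glucans. They occupy the compartment the colicin must cross, and losing them alters envelope stress signalling. Normal OmpF and potassium loading wouldn't exclude an effect on toxin entry. Lost efflux could therefore have a cause outside the lipopolysaccharide.

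Would near-parental efflux be safer to interpret? Only if the glucoses are really gone. Sequencing confirms the deletion, but says nothing about the core, and any residual UDP-glucose synthesis could leave some molecules glucosylated. With roughly a million lipopolysaccharide molecules per cell and only 100 colicins, even 1% would offer a hundred potential binding sites per toxin. I don't know that this happens, but it could make a required residue look dispensable.

Both readings are thus vulnerable because the mutation acts on a shared donor. Deleting waaG, which encodes the transferase adding the first core glucose, would block the outer core directly while preserving UDP-glucose, and would still need only two chambers. It also removes the sugars attached beyond that glucose and can reduce inner-core phosphorylation, so lost efflux would implicate the glucose-dependent core structure without proving direct binding to glucose. Retained efflux would be good evidence of dispensability.

I wouldn't run it as it stands. I'd compare the parent with a verified ΔwaaG strain, keep the planned assay and controls, and first confirm the truncated core on a lipopolysaccharide gel.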